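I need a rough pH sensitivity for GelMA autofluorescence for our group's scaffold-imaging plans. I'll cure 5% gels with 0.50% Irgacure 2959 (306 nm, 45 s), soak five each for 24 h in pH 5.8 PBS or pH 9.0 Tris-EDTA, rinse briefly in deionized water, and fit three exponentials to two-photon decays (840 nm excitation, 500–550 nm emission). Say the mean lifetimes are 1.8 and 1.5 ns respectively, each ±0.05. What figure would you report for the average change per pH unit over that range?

The obvious reading is a 0.3 ns drop over 3.2 pH units. Could the different buffers be responsible instead? Quenching would need an extra decay rate of about 10⁸ per second. At the usual 10 mM Tris and 1 mM EDTA, even quenching at nearly every collision would barely approach that, and neither is an efficient quencher. Lower salt could swell the gel, but it's already about 95% water, so I'd expect that to be secondary for a rough figure. The simple reading holds. I'd report about −0.09 ± 0.02 ns per pH unit, averaged from pH 5.8 (PBS) to pH 9.0 (Tris-EDTA).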